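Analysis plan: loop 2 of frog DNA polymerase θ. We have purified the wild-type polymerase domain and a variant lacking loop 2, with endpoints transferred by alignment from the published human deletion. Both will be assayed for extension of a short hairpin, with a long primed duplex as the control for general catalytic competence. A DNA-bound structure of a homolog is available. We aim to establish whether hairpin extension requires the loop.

We will first map both endpoints onto the structure, because the customary deletion also removes a primer-binding arginine at the loop's edge. Losing that contact alone could impair hairpin extension while sparing the duplex, so our control cannot implicate the loop. We will add an interior deletion sparing all contacts, the published deletion with only that arginine restored, and its alanine substitution in intact protein, titrating each over a thousandfold range. If the first two work and the substitution is impaired, we will attribute the defect to the hinge arginine.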